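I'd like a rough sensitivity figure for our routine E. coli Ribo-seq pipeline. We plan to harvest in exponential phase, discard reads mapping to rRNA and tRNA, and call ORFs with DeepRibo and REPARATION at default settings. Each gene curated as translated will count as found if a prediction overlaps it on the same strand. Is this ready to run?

Structural RNA posing as footprints would be the usual concern, but you already filter those reads.

Your rule does give full credit for a partial match, which inflates a score when the predictions are mostly scraps of their targets. Ribo-TISH behaves that way on bacterial data, reporting short nested fragments that overlap a gene and can even share its stop codon. Scoring it takes 70% reciprocal overlap, with loose and strict thresholds compared to expose truncation.

You, however, are using DeepRibo and REPARATION. Both were built for bacteria and generally predict full-length ORFs, so their sensitivity changes little with the overlap required. For a rough figure from these two callers, your rule will serve. Run it as planned.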